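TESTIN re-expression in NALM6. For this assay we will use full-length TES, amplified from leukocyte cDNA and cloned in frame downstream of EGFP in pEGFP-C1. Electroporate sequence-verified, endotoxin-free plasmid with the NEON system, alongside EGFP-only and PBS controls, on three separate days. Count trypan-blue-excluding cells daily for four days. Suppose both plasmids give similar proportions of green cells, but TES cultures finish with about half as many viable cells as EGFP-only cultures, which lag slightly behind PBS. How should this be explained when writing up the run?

Following the plasmid into the cells, the first losses come from the pulse and from DNA toxicity. Your PBS control accounts for the pulse, and the slight EGFP-only lag shows the added cost of DNA and EGFP. The TES plasmid is larger, roughly 6 kb against 4.7 kb, and could be a little harsher. However, with endotoxin-free preparations and similar green fractions, that modest difference is unlikely to turn a slight lag into a twofold deficit.

Next, the plasmid makes a fusion protein, and EGFP could alter TESTIN's folding or interactions. To explain your result, the tag would have to create substantial toxicity that neither protein has alone. EGFP folds independently and is usually tolerated, while growth inhibition fits TESTIN's role as a tumour suppressor commonly silenced in lymphoblastic leukaemia. A tag artefact is therefore the less likely reading, although untagged TES would be needed to establish that the native protein is equally potent.

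Finally, your count includes untransfected cells, arrested cells and early apoptotic cells with intact membranes, while missing those that have disintegrated. Untransfected cells and plasmid dilution will tend to shrink the difference, so they would not manufacture it. A halving could reflect one lost population doubling, extra death or a mixture of the two.

I would write this up as growth suppression by TESTIN re-expression: “Expression of EGFP-TESTIN reduced viable NALM6 cell numbers by approximately 50% at day four relative to EGFP alone, at comparable transfection efficiency, supporting a growth-suppressive role for TESTIN.” Attribute the small gap between EGFP and PBS to the ordinary burden of plasmid delivery and expression, and keep EGFP as your main comparator. Leave open whether TESTIN reduced proliferation or survival, since these counts do not separate them.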